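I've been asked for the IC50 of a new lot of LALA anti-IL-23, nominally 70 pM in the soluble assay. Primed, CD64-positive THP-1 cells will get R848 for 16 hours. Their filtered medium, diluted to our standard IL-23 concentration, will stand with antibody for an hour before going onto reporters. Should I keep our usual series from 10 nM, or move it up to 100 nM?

A silenced antibody facing cell-made cytokine brings co-culture to mind. There its IC50 rises about tenfold, probably because a target released continually beside its receptors is hard to intercept, while wild type holds steady, apparently by anchoring to CD64.

That requires producers secreting in the reporter well. Mine will be removed by filtration, leaving a fixed amount of IL-23 that the antibody has an hour to bind. This is the ordinary soluble assay, so the nominal value is the right guide. I'll keep the series from 10 nM, already over a hundred times the expected IC50, and fit it as usual.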